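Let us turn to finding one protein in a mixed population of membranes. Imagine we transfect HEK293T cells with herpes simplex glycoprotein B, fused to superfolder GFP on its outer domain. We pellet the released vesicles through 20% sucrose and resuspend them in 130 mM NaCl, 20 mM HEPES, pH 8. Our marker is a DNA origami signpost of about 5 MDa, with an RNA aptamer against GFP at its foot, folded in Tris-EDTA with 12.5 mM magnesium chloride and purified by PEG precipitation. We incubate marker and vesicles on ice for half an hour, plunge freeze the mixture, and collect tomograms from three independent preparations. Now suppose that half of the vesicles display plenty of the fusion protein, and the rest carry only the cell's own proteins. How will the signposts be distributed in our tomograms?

What I recognise in a tomogram is the origami's shape, so I am seeing where the DNA sits and inferring GFP at its foot. Could it sit on a membrane for another reason? A 5 MDa polyanion can adsorb to basic proteins, and magnesium can bridge DNA to lipid headgroups. To blur the two populations, though, that sticking would have to rival an aptamer with roughly nanomolar affinity for an abundant, exposed target. Cell-derived vesicles are generally negatively charged, and 130 mM sodium both screens charge attraction and competes with magnesium bridging. The sucrose cushion also removes much of the loose protein. I would expect only occasional contacts.

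Could the signal disappear instead? Mixing into the vesicle buffer dilutes the magnesium that stabilises the origami and aptamer. However, some carries over with the marker, the sodium helps hold the helices together, and half an hour on ice offers little opportunity for unfolding or nuclease damage. Wholesale loss seems unlikely.

If GFP recognition contributed nothing, I would see signposts scattered through the ice or touching both kinds of vesicle at arbitrary angles. I can distinguish that from real binding because glycoprotein B forms visible spikes.

I therefore expect signposts to cluster around the roughly half of vesicles displaying the fusion, feet at the spike layer and signs pointing broadly outward, in all three preparations. The other vesicles should be essentially bare, with surplus signposts free in the ice. The bulky tags will identify positive vesicles without labelling every spike.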